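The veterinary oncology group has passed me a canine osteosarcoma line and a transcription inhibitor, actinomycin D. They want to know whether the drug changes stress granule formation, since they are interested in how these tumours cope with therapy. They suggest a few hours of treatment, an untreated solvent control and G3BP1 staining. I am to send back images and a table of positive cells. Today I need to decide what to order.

Arsenite goes at the top of the order. Blocking transcription makes stress granules fewer or smaller in human U2OS cells. Dog cells may do likewise, and two unstressed samples with no granules would never tell me.

I'll pair solvent and drug with either no stress or a final half hour in 0.25 mM arsenite. Provided my antibodies recognize the canine proteins, I'll stain G3BP1 and eIF4B, then tune the arsenite until most control cells are positive. The table needs granule area too, at a few treatment lengths. Consistent reductions would demonstrate suppression, though not its cause, and I'd repeat the challenge with thapsigargin.

I also need a way to identify dots caused by the drug itself. The splicing inhibitor madrasin makes G3BP1 dots that are not canonical granules. For that I'll want eIF3b and RPS6 antibodies, cycloheximide and ISRIB. Missing markers combined with resistance to both drugs, where arsenite controls respond, would argue for noncanonical puncta.

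I'll place the order today and begin with the four-condition pilot.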